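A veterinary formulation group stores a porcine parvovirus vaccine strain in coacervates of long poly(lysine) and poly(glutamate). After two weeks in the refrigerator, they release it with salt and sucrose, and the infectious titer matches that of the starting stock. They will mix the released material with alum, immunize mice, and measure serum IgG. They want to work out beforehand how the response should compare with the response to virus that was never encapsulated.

Most people would first reason that equal titer means equal IgG, then add a little because polycations can be adjuvants. Following how each measurement arises shows the gap in that argument.

A titer counts particles that can enter cells after extensive dilution. An IgG response arises from the concentrated mixture injected, and depends on exposed epitopes and on how alum presents the antigen. Release loosens the coacervate but removes neither polymer. Those chains could cover dominant epitopes while sparing receptor sites, or occupy the alum. Salt and sucrose might also disturb adsorption. None of this need alter the titer.

So predict less IgG from the recovered virus, even without heating. The evidence for this direction is narrow, and establishes no mechanism, fold reduction, or loss of protection.

To derive the test, define four geometric mean IgG titers: A for free virus in buffer, B for free virus in release solution, C for that mixture plus polypeptides, and D for coacervate-derived virus. Then:

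D/A = (B/A) × (C/B) × (D/C).

The factors estimate the effects of vehicle, polypeptides, and encapsulation. Obtain and interpret them as follows.

1. Look for droplets by microscopy at injection concentration, and measure antigen in both phases.
2. Compare solution antibody binding at equal capsid concentration. Weaker binding after release suggests masking.
3. Pellet the alum and calculate adsorption as 1 − (supernatant antigen / total antigen). Include an alum-free blank, since droplets sediment too. Lower adsorption with polypeptides suggests competition.
4. Immunize all four groups with unheated material at matched antigen and alum doses, adding a polypeptide-only control. If feasible, repeat without alum, where a persisting deficit argues against alum interference alone.
5. Titrate sera against native antigen. Claim preservation only if the lower confidence bound of D/A exceeds a margin chosen beforehand.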